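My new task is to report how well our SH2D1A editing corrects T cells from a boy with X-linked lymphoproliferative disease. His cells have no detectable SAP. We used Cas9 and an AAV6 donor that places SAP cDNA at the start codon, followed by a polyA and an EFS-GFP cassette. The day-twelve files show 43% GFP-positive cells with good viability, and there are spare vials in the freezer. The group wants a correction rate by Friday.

I cannot call that 43% corrected, because EFS makes GFP whether or not the cDNA is expressed. At this locus, this layout can give plenty of green cells and essentially no SAP, despite the polyA. The evidence is narrow and suppression of the native promoter is unproven, so I need to look at our cells.

I will thaw a vial and stain for intracellular SAP beside healthy, unedited and donor-only controls. The number I report will be the SAP-positive fraction minus background, together with its brightness relative to healthy cells. Dividing that fraction by 0.43 tells me whether GFP is usable, and the answer should be near one.

If it is far lower, I will check the junctions with a primer outside the homology arm. Plenty of correct insertions without SAP would mean the design has failed, and sorting would only enrich uncorrected cells. I would then order SAP cDNA without its stop codon, followed by P2A, GFP, WPRE and polyA, with no internal promoter, and repeat the stain before testing function.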